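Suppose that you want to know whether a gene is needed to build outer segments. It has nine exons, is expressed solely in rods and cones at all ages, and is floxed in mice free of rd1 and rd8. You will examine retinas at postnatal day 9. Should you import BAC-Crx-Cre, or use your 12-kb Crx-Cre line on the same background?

Inherited retinal degeneration is the customary worry, but these stocks lack both common culprits. A subtler matter is that one promoter is trusted to single out one cell type. Such labels often extend to other tissues, whose injuries then get blamed on the target. Indeed, the 12-kb driver also recombines in pigment epithelium and brain. With an essential, ubiquitous gene, it can produce retinal whorls and stunting, possibly for that reason, and the 219-kb BAC driver is the proper choice.

For stray deletion to do harm, however, the other tissues must use the gene. Yours is silent outside photoreceptors, so they lose nothing. Use the 12-kb line you have, and compare the knockouts with their Cre-negative littermates as usual.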